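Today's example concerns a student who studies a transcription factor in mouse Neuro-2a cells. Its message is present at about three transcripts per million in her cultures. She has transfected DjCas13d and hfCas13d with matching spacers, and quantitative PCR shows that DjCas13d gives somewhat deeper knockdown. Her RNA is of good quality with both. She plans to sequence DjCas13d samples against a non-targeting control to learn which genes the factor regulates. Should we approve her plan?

Yes, we should, and I want you to see which fact allows it.

Recall when these enzymes stop being interchangeable. A Cas13d molecule that has found its target also cuts neighbouring RNAs. If the target is abundant, as actin message is, many enzyme molecules become active at once. DjCas13d can then alter hundreds of genes while the ribosomal RNA still looks perfect, and a non-targeting control cannot reveal this because its enzyme stays switched off. For targets in roughly the top 5% of transcripts, we would choose hfCas13d and give up a little knockdown.

Now look at her number. Three transcripts per million is weak expression, far from that range, so there is very little target to activate the enzyme. For such targets, either enzyme appears acceptable. Notice that our reassurance comes from the abundance. Good RNA quality alone would not have settled the question.

So she goes ahead in the ordinary way. First, she keeps DjCas13d, since deeper depletion helps her experiment. Second, she transfects at least three independent cultures with the targeting guide and three with the non-targeting guide, keeping plasmid amounts and harvest times equal. Third, she confirms knockdown and RNA quality in the samples she will submit. Fourth, she sequences them and tests for differential expression, controlling the false discovery rate. Finally, she confirms her most important genes by an independent method, as she would after any knockdown.

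Bear in mind that nobody has established a safe cutoff, and different groups have had different results with these enzymes. She can check her own case at no extra cost by looking in her reads to see whether the Cas13d transcript fell in the targeted samples. But nothing here calls for changing enzymes or paying for a second set of libraries.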